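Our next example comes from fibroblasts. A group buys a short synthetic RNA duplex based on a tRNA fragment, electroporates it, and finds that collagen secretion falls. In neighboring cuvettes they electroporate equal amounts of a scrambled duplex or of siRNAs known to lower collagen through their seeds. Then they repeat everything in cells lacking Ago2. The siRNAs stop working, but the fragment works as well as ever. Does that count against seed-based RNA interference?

Yes, it does. You would hesitate if the fragment came from a vector, because expressed hairpins can stay active in an Ago2 knockout where synthetic siRNAs fail. You would then need to see a similarly expressed, seed-acting control lose its effect. But look at the delivery here. Everything went in as an electroporated duplex, so the controls fit. Compare each with scrambled within its genotype, and report evidence against seed-based interference. Experience with these knockouts differs between labs, so check the controls in your own cells.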